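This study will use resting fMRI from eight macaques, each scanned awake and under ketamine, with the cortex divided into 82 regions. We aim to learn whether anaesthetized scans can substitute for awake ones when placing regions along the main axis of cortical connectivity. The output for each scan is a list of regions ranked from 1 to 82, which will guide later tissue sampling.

We will use conventional diffusion map settings: 10% row density, normalized angle similarity and alpha 0.5.

These settings can miss effects when the outcome is gradient range compared between states on a coarse atlas. Such a question calls for planned runs with a cosine kernel and with 50% to 90% density. Our outcome, however, consists only of ranks. An axis can contract to half its length while leaving every rank unchanged, so sensitivity to contraction has no bearing on our endpoint. Nor is cosine established as better for mapping where regions lie. We will therefore proceed with the single standard pipeline.

For each scan, we will confirm that the affinity graph is connected and compute three gradients. We will match components and signs to a common reference, then rank regions on the component corresponding to its principal gradient.

We will report each animal's Spearman correlation between awake and ketamine rankings, along with the regions that move furthest. Conclusions will concern regional order only, with no claim about whether ketamine alters the length of the axis.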